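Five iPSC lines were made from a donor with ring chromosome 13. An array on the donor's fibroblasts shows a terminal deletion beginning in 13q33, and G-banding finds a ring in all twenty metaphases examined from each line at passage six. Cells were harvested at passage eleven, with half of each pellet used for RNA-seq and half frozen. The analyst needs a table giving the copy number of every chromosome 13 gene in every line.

A table that gives one copy beyond the donor's breakpoint and two elsewhere could be wrong by a whole copy over most of the chromosome. The remedy follows from how rings divide.

An exchange between sister chromatids can produce a double-sized dicentric ring or interlocked rings. These can break at mitosis and close again with segments missing or duplicated. The product still looks circular, so twenty rings in twenty spreads say little about gene content. Each line accumulates its own changes, whatever the fibroblasts did.

It follows that only DNA from the passage-eleven harvest can describe the sequenced cells. Extract it from all five frozen halves, run copy-number arrays with SNP probes, and compare each with the donor.

An array measures mean copy number C against a two-copy reference, so its log2 ratio is L = log2(C/2). Therefore:

C = 2 × 2^L.

If a fraction f of cells lacks one copy of a segment, C = f + 2(1 − f), which gives:

f = 2 − C.

Ideally, L = −1 means one copy throughout, while L = −0.42 means about 1.5 copies, or loss in half the cells. Real signals are compressed and noisy, so calibrate them on regions of known dosage. Enter one or two only where the segment fits within noise. Keep intermediate values continuous or omit them, and flag gains.

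A cell may also discard the ring and duplicate its normal chromosome 13. This gives two copies even beyond 13q33, with heterozygosity lost along the whole chromosome, so read the SNP genotypes too. Check other chromosomes, particularly for trisomy 12 or 17.

Finally, compare the metaphase counts. Markers warn of fragmentation, although it can occur without them. Banding samples only dividing cells, so the matched array decides bulk dosage. Where it agrees with the donor profile, the original breakpoints can go into the table.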